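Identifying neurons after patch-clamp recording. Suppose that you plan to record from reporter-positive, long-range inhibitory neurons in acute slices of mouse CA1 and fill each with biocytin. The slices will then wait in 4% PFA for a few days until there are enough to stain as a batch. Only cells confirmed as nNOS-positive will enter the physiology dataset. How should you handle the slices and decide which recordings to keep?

Whether one of these neurons stains for nNOS depends heavily on how it was fixed. In drop-fixed mouse brain, roughly a third of labeled somata are positive after two days in 4% PFA, and roughly three quarters after a short stay in 1%. Letting slices accumulate in strong fixative therefore risks discarding good recordings and casting false suspicion on the reporter. The size of the benefit in recorded slices is unproven, but light fixation is the first thing to use.

1. **Change the fixation before collecting cells.** Drop each slice into 1% PFA and move it to buffer in less than 24 hours. This is the main remedy. Keep both the low concentration and the short time, since it is unclear which one preserves the signal.
2. **Pilot the stain.** Resection a few slices at 50 µm and apply rabbit anti-nNOS (Cayman 160870, 1:1000). Confirm that the biocytin fills are preserved and that unpatched reporter cells stain.
3. **Look beyond the soma.** Even in lightly fixed brain, about one labeled soma in four is negative, and some of those cells show nNOS in their dendrites. Follow the fill outward before scoring a cell.
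4. **Verify the location.** Use single optical planes to place the signal inside the filled process. Neighboring pyramidal cells are unsafe negative controls, as they appear to pick up stain after 1% PFA.
5. **Measure background.** Not all of the recovered signal is known to be specific. Run sections without primary antibody and, where possible, tissue from an nNOS knockout.
6. **Test the reporter independently.** If the virus requires Cre and Flpe, inject animals lacking either and confirm that there is no fluorescence.

List negative cells from heavily fixed slices as unclassified. Build the dataset from lightly fixed cells with confirmed somatic or dendritic staining.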